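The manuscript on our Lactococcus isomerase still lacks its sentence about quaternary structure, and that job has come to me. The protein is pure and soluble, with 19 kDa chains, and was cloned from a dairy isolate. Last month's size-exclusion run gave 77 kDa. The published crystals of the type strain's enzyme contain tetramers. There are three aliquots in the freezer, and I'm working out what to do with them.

I should check our sequence and redox state, then measure shape-independent masses at several concentrations, before writing "tetramer". Elution tracks hydrodynamic size, so a compact or dissociating hexamer could give this same convincing number. Our isolate might also differ by a cysteine, which occasionally changes the assembly. I'll align the two sequences today. One aliquot goes to SDS-PAGE with and without reductant. The others go to native mass spectrometry at 0.5, 5 and 30 µM, with and without DTT if linked dimers appear. My sentence will give the species and conditions.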